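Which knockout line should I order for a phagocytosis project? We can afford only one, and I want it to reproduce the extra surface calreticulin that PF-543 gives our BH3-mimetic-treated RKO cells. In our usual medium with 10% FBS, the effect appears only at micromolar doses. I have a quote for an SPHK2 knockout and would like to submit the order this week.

Hold the order, because your curve doesn't identify the gene. FBS contains sphingosine-1-phosphate (S1P), the product of both kinases. Nanomolar PF-543 may have fully inhibited SphK1 while serum replaced the missing product, making SphK2 look necessary.

Run this first:

1. After 24 hours in complete medium, rinse the cells and switch to 5% delipidated FBS. Keep a parallel set in ordinary FBS.
2. Find a submaximal mimetic dose for each medium, since lipid removal may sensitize cells.
3. Titrate PF-543 with and without mimetics for 20–24 hours. The key dose is 100 nM, whereas 5 µM is nonselective.
4. Divide calreticulin with both treatments by calreticulin with mimetics alone in the matching medium.

If 100 nM works in delipidated serum, order SPHK1. SPHK2 becomes a candidate if you still need micromolar drug with SphK1 demonstrably inhibited, although off-target effects remain possible.

Support for masking is slim and may not extend to RKO, so see whether adding back albumin-bound S1P cancels the low-dose effect. Treat your eventual knockout in delipidated serum too, or its phenotype could be hidden in the same way.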